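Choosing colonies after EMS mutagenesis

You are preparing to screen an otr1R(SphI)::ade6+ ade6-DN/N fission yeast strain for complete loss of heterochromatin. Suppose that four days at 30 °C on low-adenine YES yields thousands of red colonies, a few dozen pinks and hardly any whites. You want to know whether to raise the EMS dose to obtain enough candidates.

Examine the pinks before changing the dose. Complete loss gives pink colonies with this deletion allele and paler ones with ade6-m210, so counting only whites misses classic mutants. Whiter colonies do not indicate a fuller loss.

Laboratories report different results, so compare the parent, a native ade6+ strain and clr4∆ with your reporter and allele on one screening plate. Match the clr4∆ shade if it is clearly pinker than ade6+, and otherwise take everything pale. Bank whiter isolates separately, and pursue the matches that reporter RT-qPCR confirms.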